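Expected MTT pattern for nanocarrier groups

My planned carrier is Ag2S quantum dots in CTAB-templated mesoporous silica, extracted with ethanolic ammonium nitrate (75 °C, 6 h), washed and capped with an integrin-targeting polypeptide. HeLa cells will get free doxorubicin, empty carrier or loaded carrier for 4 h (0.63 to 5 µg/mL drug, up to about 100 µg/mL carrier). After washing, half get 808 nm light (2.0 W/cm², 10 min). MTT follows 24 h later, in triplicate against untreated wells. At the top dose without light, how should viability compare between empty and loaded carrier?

The obvious expectation is that empty carrier leaves viability near the untreated level, while loaded carrier lowers it by delivering doxorubicin.

Residual CTAB could undo this by making both carriers toxic. However, hot ethanolic ammonium nitrate removes the surfactant efficiently by ion exchange, and after washing and capping, too little should remain to matter in a 4 h exposure. Ag2S is extremely insoluble and produces no heat without light.

The expectation therefore holds. Empty carrier should give roughly 90% viability or more, and loaded carrier clearly less, because internalised particles release some drug in acidic, protease-rich compartments over the following 24 h, even in the dark.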